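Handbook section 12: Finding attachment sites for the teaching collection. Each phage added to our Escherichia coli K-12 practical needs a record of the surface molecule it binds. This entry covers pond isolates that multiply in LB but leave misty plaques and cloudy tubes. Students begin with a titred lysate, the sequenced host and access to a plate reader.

Most people pick LB survivors immediately, but sensitive cells displaying little receptor can swamp the mutants.

1. Grow cells with and without phage in LB and minimal media, because medium can alter receptor display.
2. Choose visible clearing and a low infected-to-control ratio of growth-curve areas, so that survival indicates resistance.
3. Keep that medium for precultures, selection, purification and retesting, because switching can hide the difference between parent and mutant.

Support comes from a few Pseudomonas phages and varies between labs, so confirm that your survivors resist reinfection.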